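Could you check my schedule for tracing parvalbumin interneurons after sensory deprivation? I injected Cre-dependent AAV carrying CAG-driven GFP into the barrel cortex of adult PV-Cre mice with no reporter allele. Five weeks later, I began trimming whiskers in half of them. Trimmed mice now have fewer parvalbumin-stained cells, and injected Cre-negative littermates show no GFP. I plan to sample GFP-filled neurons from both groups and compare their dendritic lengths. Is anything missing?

Your virus had five weeks to recombine before trimming began. When a vector arrives after treatment has silenced the driver gene, labeling depends on whether the affected neurons still contain Cre, and you would stain for Cre at that age and use a fast vector. Here, recombination happened under the same conditions in both groups, and CAG keeps GFP on whatever later happens to parvalbumin or Cre. Go ahead as planned. Sample GFP-filled neurons regardless of parvalbumin staining, trace them blind to group, and compare lengths with the mouse as the unit.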